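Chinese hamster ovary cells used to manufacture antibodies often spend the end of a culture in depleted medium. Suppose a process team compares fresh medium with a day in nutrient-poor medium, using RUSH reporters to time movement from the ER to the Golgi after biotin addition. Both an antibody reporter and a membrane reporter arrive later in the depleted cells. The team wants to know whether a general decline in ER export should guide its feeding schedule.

Both reporters depend on biotin entering the cell and freeing them from a hook. If depletion slows that process, both will be late even when export is normal. Their agreement therefore cannot settle the question, and two independent measurements are needed.

First, change the trigger. Fuse a fluorescent secretory cargo to self-aggregating mutant FKBP, and release it with 50 µM synthetic FKBP ligand in each culture's own medium. Record its intensity within a marked Golgi region every minute, scale from baseline to peak, and fit 1 − exp(−kt). The half-time is ln(2)/k.

Second, remove the trigger. Knock a SNAP-tag into the native ERGIC-53 locus, label it, and image every few seconds. Compare the initial intensity slopes of new peripheral puncta. This is a proxy for export, because the protein also recycles.

Run all three assays in fed cells and after 2 and 24 hours of depletion. The added readouts can recover during prolonged starvation while RUSH remains delayed, although production cells may behave differently. Conclude that export generally declines only where all three show slowing. A delay in RUSH alone supports only a cargo-specific or assay-specific effect.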